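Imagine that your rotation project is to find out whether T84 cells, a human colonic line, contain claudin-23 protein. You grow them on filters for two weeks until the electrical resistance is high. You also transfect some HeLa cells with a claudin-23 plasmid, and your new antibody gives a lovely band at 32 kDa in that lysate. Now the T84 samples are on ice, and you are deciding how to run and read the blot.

Most of us would look straight across from the HeLa band and call everything else background. That assumes the protein travels in the same form in both cells. But claudins bind to each other, and SDS does not always separate them. In T84 cells, claudin-23 can turn up around 130 kDa, so you could dismiss the very band you came for.

Instead, let depletion tell you which band is yours. Load a non-silencing control beside two independent knockdowns, all grown for the same two weeks, since expression climbs with differentiation. Run and transfer everything from about 15 to 250 kDa, put the scissors away, and image the entire lane. A band that drops in both knockdowns counts, wherever it sits. Junctional staining should drop too. A band that survives effective depletion is probably nonspecific.

Now, 130 divided by 32 is about four. Have you found a tetramer? Perhaps, but other claudins could be in there, and membrane proteins migrate oddly. Even the position has narrow support, which is why you confirm it with your own knockdowns.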